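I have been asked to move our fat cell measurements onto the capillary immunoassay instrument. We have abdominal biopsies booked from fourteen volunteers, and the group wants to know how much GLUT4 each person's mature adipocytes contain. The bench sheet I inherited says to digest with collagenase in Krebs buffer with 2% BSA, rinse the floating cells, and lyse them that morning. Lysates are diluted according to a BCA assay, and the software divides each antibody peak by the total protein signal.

Both my dilution and my denominator assume that the protein came from the cells. Adipocytes hold very little, whereas 5 µL of that buffer holds 100 µg of albumin. Capillaries will count it just as a membrane would, so if half the protein is BSA, my answer halves. Antibody sticking to albumin could also give me a convincing peak near GLUT4. Extra rinsing is tempting, but both errors can survive three additional washes. These cells are lysed immediately, so I will keep BSA out from the digestion onward.

1. I will make pH 7.4 buffer with 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin, then add 0.05% collagenase I.
2. I will shake the minced fat in it for 45–60 minutes at 37°C and strain it through 250 µm nylon.
3. The floating cells get three washes in DPBS with the same glucose and gentamicin concentrations.
4. Two volumes of cells get one volume of 1% SDS with protease inhibitors. After 10 minutes at 14,000 × g, I will draw off the aqueous phase without lipid.
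5. I will run the BCA assay and a dilution series within the instrument's recommended range. Each capillary's share of summed signal, divided by its share of summed load, should be near 1. Tight replicates alone could just mean saturation.
6. I will run the samples within that linear range and normalize to total protein.

Yield does not seem to suffer without albumin, but the evidence is slim. I will prepare half of the first biopsy each way, compare recovery, probe for BSA, and distrust any peak that follows it. If anyone later wants these cells for culture or functional assays, that needs separate validation.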